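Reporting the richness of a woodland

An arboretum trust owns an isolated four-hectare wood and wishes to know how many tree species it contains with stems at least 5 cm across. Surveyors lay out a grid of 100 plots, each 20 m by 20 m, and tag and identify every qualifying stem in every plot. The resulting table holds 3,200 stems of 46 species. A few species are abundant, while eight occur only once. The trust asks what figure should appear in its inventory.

Plot data with many rare species often call for a logseries extrapolation. In that situation the error needs care, since Fisher's variance for a species count settles near α ln 2 regardless of the fraction surveyed. When the plots cover about 1% of the site, the true standard error of the projected total is around three to five times larger and must be worked out from the observed counts and areas.

The first task is therefore to compare the area surveyed with the area of interest. Here, 100 plots of 400 square metres make four hectares, which is the entire wood. No ground remains in which an unrecorded species could be growing. The eight species found once are simply species with one qualifying stem each.

The ordinary reading of the table is correct, and the inventory should state 46 species, together with the survey date and the diameter threshold. Neither an extrapolation nor a sampling interval is required. Any remaining doubt concerns overlooked stems or mistaken identifications, which are handled by routine rechecking of plots and voucher specimens.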